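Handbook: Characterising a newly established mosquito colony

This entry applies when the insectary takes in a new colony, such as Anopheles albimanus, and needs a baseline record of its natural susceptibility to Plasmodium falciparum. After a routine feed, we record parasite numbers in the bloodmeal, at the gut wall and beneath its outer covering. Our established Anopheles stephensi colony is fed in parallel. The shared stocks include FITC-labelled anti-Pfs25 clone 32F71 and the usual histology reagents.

1. Keep paraformaldehyde away from samples intended for 32F71. The antibody apparently fails on ookinetes fixed this way, so a susceptible colony could be recorded as refractory. An altered epitope is suspected but unproven. Do not assume that brief fixation is harmless or that fixed oocysts will stain.

2. Check detection on known parasites first. Divide bloodmeal ookinetes from the established colony between unfixed staining and any proposed fixation, since the evidence is limited. Run uninfected material too, although it can show only background and never lost binding.

3. Count bloodmeal stages in smears. Air-dry homogenate on coated slides, fix for two minutes in ice-cold acetone and stain. Binding survives, but all positional information is lost.

4. Locate invading ookinetes by histology, which needs no antibody. Take blood-filled guts at about 28–32 hours and cut complete, oriented 2 µm series, roughly 300–400 sections per gut. Stain with Giemsa and inspect at 400–1000×. Trace parasites across sections to prevent double counting. Tally those not yet in the epithelium, those inside it and oocysts separately, because reaching the wall does not prove invasion.

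5. Validate any flat-sheet alternative on positive material. Another antibody, acetone fixation or staining before fixation might work, but none is established for sheets.

6. Count early oocysts on intact, unfixed guts at 56–62 hours. Use FITC-32F71 in PBS without detergent, as Pfs25 lies on the surface. Titrate the antibody and start with 30 minutes at room temperature, a time borrowed from homogenates that may need adjusting. Wash, mount in a known orientation and image promptly within containment. Count round, green-rimmed bodies on the basal surface.

7. Reserve mosquitoes from both colonies for conventional day 10 counts. Abundant oocysts after blank early preparations mean detection failed. Lower late counts may instead reflect oocyst death, which varies between parasite and mosquito combinations.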